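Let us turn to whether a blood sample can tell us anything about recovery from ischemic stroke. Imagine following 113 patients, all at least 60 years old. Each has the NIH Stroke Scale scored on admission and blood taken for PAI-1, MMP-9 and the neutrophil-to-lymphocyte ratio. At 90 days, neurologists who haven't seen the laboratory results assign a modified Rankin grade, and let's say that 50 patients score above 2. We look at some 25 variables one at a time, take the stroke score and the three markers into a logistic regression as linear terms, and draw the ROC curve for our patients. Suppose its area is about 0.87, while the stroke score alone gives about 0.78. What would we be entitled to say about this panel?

Logistic regression chooses the weights that best fit the patients in hand, and the ROC area tells us how often a patient with a poor outcome is then ranked above one with a good outcome. Because we fit and test on the same people, we should ask how much of the area is fitted noise. Here we have 50 poor outcomes for four linear terms, about twelve each, so the optimism should be roughly 0.02, which bootstrapping can estimate. Picking the best few of 25 variables would cost more, but our three markers were the subject of the study from the outset. Three useless markers would typically add only a hundredth or two, well short of our gain of 0.09.

We can therefore say that the panel discriminates well in this cohort, with a corrected area of perhaps 0.85, and that the markers appear to add prognostic information beyond the admission stroke score. With 113 patients the size of that gain is imprecise, and an independent cohort would be the next step towards clinical use.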